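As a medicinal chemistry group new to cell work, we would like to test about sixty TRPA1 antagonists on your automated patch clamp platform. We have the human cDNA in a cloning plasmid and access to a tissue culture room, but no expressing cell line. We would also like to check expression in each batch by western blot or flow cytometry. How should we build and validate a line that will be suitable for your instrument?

Build a tetracycline-inducible line, such as Flp-In T-REx 293, because constitutive TRPA1 expression often harms cells and declines with passage.

- Subclone untagged TRPA1 into pcDNA5/FRT/TO, cotransfect with pOG44 and select with hygromycin plus blasticidin. Allow two to three months, including validation.
- Induce overnight with 0.1 to 1 µg/mL doxycycline and harvest with Accutase.
- Blot with an antibody validated against uninduced cells. An IRES-GFP reporter provides an indirect flow check, whereas any epitope fusion needs functional comparison with untagged channel.
- On the instrument, confirm good seals, responses to 30 to 100 µM AITC and reproducible A-967079 potency. Include time-matched vehicle wells and use calcium-free recording solution to limit desensitization.

Bank mycoplasma-free cells early. For just sixty compounds, buying a validated line may be cheaper.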